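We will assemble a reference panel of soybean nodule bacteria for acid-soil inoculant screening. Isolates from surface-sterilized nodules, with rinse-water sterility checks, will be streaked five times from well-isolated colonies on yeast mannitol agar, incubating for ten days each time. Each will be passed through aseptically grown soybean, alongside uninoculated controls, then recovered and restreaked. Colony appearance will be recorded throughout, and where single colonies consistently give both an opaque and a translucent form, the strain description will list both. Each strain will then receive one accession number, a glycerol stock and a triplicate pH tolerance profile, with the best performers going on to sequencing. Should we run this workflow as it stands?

What must be true for this panel to work? Each accession must be one strain. Rinse checks address surface contaminants, and uninoculated plants reveal stray nodulators. Ten days is enough for most soybean bradyrhizobia to form colonies. I see little to change there.

What about single colonies that keep giving two forms? One strain could be switching its polysaccharide production. But two strains could also be travelling together. Bradyrhizobia make sticky polysaccharide on mannitol and can clump. A well-isolated colony can therefore start from several cells.

Wouldn't five streaks solve that? Usually they would. But a loop may not break up aggregates, and a second form that keeps returning is just what that failure would look like. Does plant passage settle it? No, because one soybean nodule can house two strains. Even a non-nodulating companion can enter with a true symbiont.

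Would a mixture be caught later? Triplicate pH profiles would only repeat the same mixture. One member might supply acid tolerance while the other supplies nodulation. Sequencing comes after ranking and covers only the winners, so other mixed accessions would stay in the panel.

I can't tell from appearance which explanation holds. Still, I think mixture is plausible enough that listing both forms as one strain is unsafe.

So I would change the workflow for isolates showing both forms, before assigning numbers. First, vortex them in buffer with a little Tween, dilution plate, and subculture each form separately. Second, compare the forms with a strain-level fingerprint such as BOX-PCR, since 16S separates bradyrhizobia poorly. Different genotypes should each get their own nodulation test, accession and pH profile. Matching forms that still interconvert can reasonably be described as one variable strain. Uniform isolates can proceed as planned.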